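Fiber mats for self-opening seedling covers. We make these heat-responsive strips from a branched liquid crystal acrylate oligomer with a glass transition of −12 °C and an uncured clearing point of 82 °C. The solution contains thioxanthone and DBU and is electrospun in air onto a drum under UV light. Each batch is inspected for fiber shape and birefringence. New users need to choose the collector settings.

This oligomer lands far above its glass transition, so only crosslinking can fix it.

1. Warm the drum surface to about 50 °C, staying below the uncured clearing point. Cooling looks safer, but faster curing apparently outweighs faster flow and relaxation, so warmth can improve both shape and alignment.
2. Spin a matching unheated mat, because the evidence is thin and 50 °C is only a starting point.
3. Wash both in dichloromethane to remove uncured material.
4. Compare them by electron and polarized microscopy, since shape and alignment can fail separately.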